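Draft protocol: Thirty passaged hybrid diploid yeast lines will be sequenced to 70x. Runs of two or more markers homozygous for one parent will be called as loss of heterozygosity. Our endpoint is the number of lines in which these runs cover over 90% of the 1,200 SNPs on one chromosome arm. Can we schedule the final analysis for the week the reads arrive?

Comments: Accepting small departures across many observations lets occasional errors pile up as discoveries. Malaria screens likewise overcount essential genes when every failed disruption is believed. In yeast, tracts under ten SNPs can be false, probably through diploid miscalling, so counting tracts requires a ten-SNP minimum calibrated against complete tetrads.

For such errors to matter, however, a few markers must be able to change the score. Your endpoint requires more than a thousand. Stray runs may well appear, but they cannot make a heterozygous arm look almost wholly homozygous. Keep the schedule, with no time added for spores.

1. Select markers heterozygous in the ancestor and callable in every line.
2. Call runs as drafted, with the routine depth check for deletions or chromosome loss.
3. Count the lines exceeding 90%.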